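Proton NMR of a fecal extract is meant to tell you how much of each metabolite is there. You integrate a peak and convert area to concentration. But beneath it may lie a broad, variable background, probably from leftover macromolecules. That gets integrated too, and groups can seem to differ when their metabolites don't.

Raman spectroscopy of bone has a similar difficulty. The phosphate band used to measure mineral runs into a shoulder from the organic matrix. Take the whole area and you exaggerate the mineral, most seriously where there is least. Both measurements give one substance credit for a window occupied by two.

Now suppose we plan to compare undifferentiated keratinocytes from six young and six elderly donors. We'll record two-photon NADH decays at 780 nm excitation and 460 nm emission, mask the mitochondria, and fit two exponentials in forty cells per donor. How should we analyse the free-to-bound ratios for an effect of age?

Any statistical test inherits whatever went into that window, and a background that differs between groups can be highly significant. Here the second occupant is keratin, roughly a fifth of these cells' protein. Its 1.5 ns decay is booked as bound NADH, lowering the ratio. If keratin varies with age, we could announce a metabolic difference that isn't there.

Our spectroscopists can filter their extract or fit their shoulder. We can't filter a living cell, a third exponential is unreliable, and keratin overlaps our mitochondrial mask.

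So move excitation to 720–750 nm, since 780 nm is where interference takes off. Confirm the choice with a 725–810 nm sweep against fibroblasts, staying below any keratinocyte rise toward 1.5 ns. Blot every donor's cells for keratin. Then compare amplitude-weighted mean lifetimes, with donors as replicates, and leave the metabolic interpretation open if lifetime tracks keratin.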